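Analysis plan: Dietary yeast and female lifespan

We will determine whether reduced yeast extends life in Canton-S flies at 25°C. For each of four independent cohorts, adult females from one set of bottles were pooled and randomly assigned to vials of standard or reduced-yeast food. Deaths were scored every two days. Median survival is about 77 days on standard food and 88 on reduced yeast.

Hidden infections such as Nora virus can imitate life extension when groups descend from separately kept stocks and only the control is infected. Here, both groups share one genotype and were randomized from the same bottles, so stock history cannot differ between diets. Control survival is also within the healthy range. The comparison therefore needs no stock cleaning or repetition.

We will calculate a median for each diet in each cohort and run ANOVA with cohort as a block. We will report the diet effect with its 95% confidence interval.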